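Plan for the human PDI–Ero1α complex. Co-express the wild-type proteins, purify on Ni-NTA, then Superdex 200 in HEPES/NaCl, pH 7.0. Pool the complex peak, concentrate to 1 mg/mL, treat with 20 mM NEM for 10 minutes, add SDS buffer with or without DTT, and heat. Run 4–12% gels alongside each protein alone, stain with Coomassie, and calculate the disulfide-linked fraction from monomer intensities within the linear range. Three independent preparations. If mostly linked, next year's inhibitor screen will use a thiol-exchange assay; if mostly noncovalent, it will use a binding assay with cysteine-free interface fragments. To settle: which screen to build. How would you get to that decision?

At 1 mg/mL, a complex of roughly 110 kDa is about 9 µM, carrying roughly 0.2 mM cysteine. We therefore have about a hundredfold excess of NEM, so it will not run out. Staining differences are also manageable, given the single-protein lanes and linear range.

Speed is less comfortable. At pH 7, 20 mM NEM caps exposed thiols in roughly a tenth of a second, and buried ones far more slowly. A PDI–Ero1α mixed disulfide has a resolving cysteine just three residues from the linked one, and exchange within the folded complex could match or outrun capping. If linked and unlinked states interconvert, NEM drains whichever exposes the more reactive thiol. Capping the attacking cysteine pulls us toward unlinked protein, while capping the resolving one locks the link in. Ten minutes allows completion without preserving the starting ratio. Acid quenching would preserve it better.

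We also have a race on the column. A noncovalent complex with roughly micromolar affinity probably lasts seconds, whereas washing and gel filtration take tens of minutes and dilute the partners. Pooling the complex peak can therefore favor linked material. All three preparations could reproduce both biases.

The column bias is tolerable, since we are asking what holds the stable complex together. But what happens to a resolving cysteine that NEM never reaches? It is still reactive when SDS loosens the protein, and it can attack the adjacent bond faster than dissolved NEM can cap it. A largely covalent complex could then run as monomers, however much NEM we add, and send us to fragments that lack the relevant chemistry. We cannot assume that acid traps everything either, so wild-type values are only lower bounds. The direct test is to remove the attacking thiol.

I would add two things before choosing. First, measure the PDI:Ero1α ratio of the peak on a reducing gel. Second, change each active site's resolving cysteine to alanine separately, and process those complexes alongside the wild type. If the peak is near 1:1 and a mutant gives much more of a normally migrating linked band, build the thiol-exchange screen, remembering that the mutant may overstate native occupancy. Low wild-type linkage alone cannot justify the binding screen.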